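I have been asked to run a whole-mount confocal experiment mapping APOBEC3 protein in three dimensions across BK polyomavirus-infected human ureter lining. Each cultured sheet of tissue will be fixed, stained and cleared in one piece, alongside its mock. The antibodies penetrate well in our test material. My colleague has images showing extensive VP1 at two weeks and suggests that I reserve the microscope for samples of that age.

Imaging the full thickness will not help me if the response has yet to start. Two-week tissue can be rich in VP1 and nearly devoid of APOBEC3, which accompanies the later breakdown and extrusion of infected cells. I will therefore fix the sheets near day 21.

My stacks must include the apical surface and the virus-negative cells encircling each departing cell, where most staining should lie. Support for this date is limited, so I will confirm that VP1-positive cells are leaving the surface before interpreting an empty map.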